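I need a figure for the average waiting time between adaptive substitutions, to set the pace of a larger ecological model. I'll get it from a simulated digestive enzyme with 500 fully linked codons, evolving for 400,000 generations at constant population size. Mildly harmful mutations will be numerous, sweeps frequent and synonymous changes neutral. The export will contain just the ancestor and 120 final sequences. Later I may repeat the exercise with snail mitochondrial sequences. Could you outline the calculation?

Your waiting time is 400,000 divided by the adaptive count, so the count deserves most of your care. In simulations like yours, the customary 15–75% variant window overcounts, because harmful mutations fixed by sweeps pass as adaptive. Your ecological model would run too fast.

1. Compare the sequences with the ancestor, and count fixed amino-acid changes (kA) and synonymous changes (kS).
2. Count amino-acid variants (PA) and synonymous variants (PS) with the derived allele in 18 to 119 sequences. This takes in everything unfixed from 15% up.
3. Set R = PA/(PS + 1), and calculate the McDonald–Kreitman count, kA − kS × R. Widening reduces the overcount rather than ensuring none, and achieves less when beneficial mutations compete.
4. Convert to a waiting time, bootstrapping whole sequences for an interval. Use this value, and list the 15–75% version beside it.

The snails need a diagnosis before any switch. In simulations, 15–75% does better with few mildly harmful mutations, while rare sweeps with strong background selection (loss of variation linked to purged mutations) tend to leave both estimates low.

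Bootstrap both snail estimates. Agreement means that the window is unimportant, without proving accuracy. If they disagree, divide unfixed variants into low (under 15%), medium (15–75%) and high (over 75%) classes. Multiply the number present in exactly i sequences by i, then average across each class's values of i, including zeros, for amino-acid (WA) and synonymous (WS) variants. Bootstrap these quantities:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

Take them as leads, since their success in simulations might not extend to animals. Try asymptotic McDonald–Kreitman extrapolation if D2 is strongly negative and D3 small or negative. Failing that, try widening if D1 is clearly positive. Try 15–75% if D1 is about zero, D2 negative and D3 large. Report both values. If the leads are mixed or the choice alters your ecological conclusions, simulate the snails and pick the window closest to the true count.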